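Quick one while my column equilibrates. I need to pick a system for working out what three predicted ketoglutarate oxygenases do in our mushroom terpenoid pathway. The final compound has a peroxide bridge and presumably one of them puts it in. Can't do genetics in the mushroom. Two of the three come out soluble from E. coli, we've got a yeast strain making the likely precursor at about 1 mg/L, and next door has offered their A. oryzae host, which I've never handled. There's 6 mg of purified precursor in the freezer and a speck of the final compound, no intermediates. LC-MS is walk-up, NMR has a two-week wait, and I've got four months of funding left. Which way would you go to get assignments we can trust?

I'd use purified enzymes, with yeast covering the insoluble one. Learning A. oryzae could swallow your four months, so ask next door to run it only if both fail.

- Purify the soluble pair without chelators and start with no added iron, as copurified metal may suffice. Free Fe(II) can rearrange an endoperoxide to a same-mass isomer, misleading your assignment. Run 100 µM Fe(II) in parallel only. If activity needs iron, add about one equivalent.
- Assay them singly, together and sequentially in 50 µL with 5 µM enzyme, 100 µM precursor and 1 mM each of ketoglutarate and ascorbate. Include boiled-enzyme and no-ketoglutarate controls. Sample early and extract immediately, without acid.
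- Express the third in your yeast now, alone and with the others, and try an MBP fusion at 16 °C. An inactive enzyme may simply need another's product.
- Reserve 4 to 5 mg of precursor for scale-up and book NMR now. Gaining two oxygens doesn't prove a bridge, so confirm by NMR or by co-injection and MS/MS against your final compound.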